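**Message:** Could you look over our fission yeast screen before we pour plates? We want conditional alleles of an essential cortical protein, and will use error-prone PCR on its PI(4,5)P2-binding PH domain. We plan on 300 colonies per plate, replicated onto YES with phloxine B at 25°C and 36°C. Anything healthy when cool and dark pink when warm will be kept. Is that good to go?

**Reply:** The step I'd question is using your most severe condition as the only filter, when that condition may also alter the supply of something your protein binds. A weakened interaction can be restored by having more of the partner around. If the supply climbs with the stress, some mutants may look sickest at a moderate setting.

For you, the partner is PI(4,5)P2, which rises with heat in budding yeast. There, a few mutants altered near the lipid pocket of the scaffold Boi1 fail at 35°C but grow reasonably at 37°C, possibly because of that rise. For your organism and protein this is only a suspicion. If it holds, though, usable alleles would stay pale at 36°C and go in the bin.

Since the hottest plate need not be the strictest, add an intermediate replica from the outset, as retesting can't bring back what you never picked. I'd try 33°C or 34°C, which is a guess, since Boi1's best temperature needn't transfer. Keep 36°C too, and collect colonies that fail on either. Then spot them with the parent at 25, 30, 32, 34 and 36°C, verifying the incubators. A repeatable dip followed by recovery would settle the matter, and the bottom of that dip would be the temperature to use.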